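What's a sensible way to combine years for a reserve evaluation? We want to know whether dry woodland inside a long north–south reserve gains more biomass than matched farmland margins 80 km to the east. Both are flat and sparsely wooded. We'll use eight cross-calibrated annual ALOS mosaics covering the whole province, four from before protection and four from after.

Best answer: Notice that your treatment and control may have been measured on separate occasions, although they arrive in one file. In any comparison like that, whatever differed between the occasions gets credited to the treatment.

At that spacing, the two areas probably lie under different satellite paths. Wetter ground beneath the reserve's later passes would make protection look successful, while wetter ground beneath its earlier passes could conceal a real benefit.

It's tempting to add soil moisture as a covariate, but it can be a poor predictor of stripes in these mosaics. The provider's prior adjustments are probably part of the reason. I'd screen the whole province this way before extracting either area. Pair every early year with every late year, giving 16 maps of annual percentage change. Group pixels by the number of days between acquisitions. In overlapping windows spanning three or four paths, flag groups whose change quartiles are outside the local 10th–90th percentiles, and mask places flagged in over half their windows. Then count each year's surviving pairs at each pixel, and use that count as its weight in the before or after mean.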